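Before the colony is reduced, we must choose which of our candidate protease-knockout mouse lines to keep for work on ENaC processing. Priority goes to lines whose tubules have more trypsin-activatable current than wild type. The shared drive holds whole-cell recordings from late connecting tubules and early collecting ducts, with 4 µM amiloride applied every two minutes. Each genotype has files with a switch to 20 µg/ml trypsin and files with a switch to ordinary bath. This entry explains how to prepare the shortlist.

1. Calculate ΔI, unblocked minus blocked current, for every amiloride cycle to isolate ENaC. Call the solution switch time zero.
2. Score every cell as R = ΔI(+3 min)/ΔI(−1 min). Avoid final or plateau values, because the response usually peaks within 3–5 minutes and then shrinks. Reading late could eliminate a good line.
3. Subtract from each treated R the mean R of bath-only cells of the same genotype and segment. These currents increase spontaneously, so uncorrected ratios could reward a line for drift.
4. Plot treated and control time courses together, with absolute currents. True activation should separate quickly, and tiny baselines can produce unreliable scores.
5. Shortlist lines whose corrected effects convincingly exceed wild type. Expect wild-type responses to be barely distinguishable from drift even when the assay works. Scores reflect activatable current and do not give the proportion of uncleaved channels.
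6. Confirm the peak time against pilot traces before retiring any line, using one reading time for all genotypes. The schedule comes from one laboratory and is untested against plateau readings.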